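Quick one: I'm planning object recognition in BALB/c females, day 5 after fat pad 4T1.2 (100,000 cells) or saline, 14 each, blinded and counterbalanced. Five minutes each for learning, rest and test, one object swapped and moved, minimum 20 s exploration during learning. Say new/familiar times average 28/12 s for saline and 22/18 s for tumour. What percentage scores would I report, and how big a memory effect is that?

The test relies on mice preferring something that has changed, which requires them to remember the original arrangement. You score time at the new object as a percentage of time at both, so 50% means no preference, and differences in overall exploration largely divide out.

With tumour-bearing mice, I would wonder whether sickness had simply reduced their interest in the objects. That would matter if they explored too little to learn or to give a reliable score. Here, both groups spend 40 seconds exploring at test, and every included mouse must reach 20 seconds during learning. The tumour mice are just as engaged but divide their time differently, so inactivity doesn't explain the gap.

You would report 70% for saline (28/40) and 55% for tumour (22/40), a deficit of 15 percentage points. The equivalent discrimination indices, new minus familiar divided by total, are 0.40 and 0.10. Preference above chance falls from 20 points to 5, so three quarters of it is lost. That is a substantial impairment of short-term recognition of the combined object and place change.

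For the actual analysis, calculate each mouse's percentage before averaging, since that can differ slightly from the ratio of mean times. Give the group difference with its confidence interval, and test each group against 50%. Significance and a standardised effect size will depend on the spread among your 14 mice per group.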